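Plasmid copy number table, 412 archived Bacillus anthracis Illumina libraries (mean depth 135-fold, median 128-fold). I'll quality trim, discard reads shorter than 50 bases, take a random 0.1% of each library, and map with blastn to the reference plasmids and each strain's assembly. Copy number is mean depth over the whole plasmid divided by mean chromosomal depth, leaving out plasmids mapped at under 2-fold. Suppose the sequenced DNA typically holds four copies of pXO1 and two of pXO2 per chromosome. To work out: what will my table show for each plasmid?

The number to follow is the depth left after subsampling. Keeping 0.1% of a 135-fold library leaves about 0.135-fold on the chromosome, before trimming losses. Four copies of pXO1 then give about 0.54-fold, and two copies of pXO2 give about 0.27-fold.

You might worry that so few reads would spoil the ratio, but random sampling preserves it. With 100-base reads, you would have roughly 1,000 on pXO1 and 250 on pXO2, giving sampling errors of about 3% and 6%. That is tolerable, provided uncovered positions count as zero.

The real problem is the 2-fold cutoff. To pass it at typical depth, a plasmid would need about 15 copies per chromosome. At your assumed copy numbers, a library would need roughly 500-fold original depth for pXO1 and 1,000-fold for pXO2.

Your table will therefore be empty or nearly so for both plasmids, as though the strains lacked them, and any surviving entries will be unusually deep libraries or high-copy outliers. Use all the reads, or keep 10%, which gives about 13.5-fold on the chromosome, 54-fold on pXO1 and 27-fold on pXO2. The cutoff then works, and you should recover values near four and two.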